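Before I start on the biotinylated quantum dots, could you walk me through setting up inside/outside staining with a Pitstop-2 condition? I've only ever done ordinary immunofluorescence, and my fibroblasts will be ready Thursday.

It's ordinary staining, but on live, cold, unpermeabilised cells, so streptavidin reaches only outside dots.

Pretreat with 20 to 30 µM Pitstop-2 or matched DMSO for 15 minutes in serum-free medium. Add roughly 10 nM dots for 30 minutes at 37°C, keeping the drug present. Wash ice-cold, stain on ice for 20 minutes with 5 µg/mL spectrally distinct fluorescent streptavidin in PBS with 1% BSA, wash, and fix in 4% methanol-free formaldehyde. Outside dots show both colours, while inside dots show only their own.

Include a coverslip kept cold throughout, where nearly every dot should be double-labelled, and a transferrin control for the drug. Pitstop-2 also blocks clathrin-independent uptake, so inhibition won't prove clathrin involvement. Before Thursday, test your mountant on the dots, since some quench them.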